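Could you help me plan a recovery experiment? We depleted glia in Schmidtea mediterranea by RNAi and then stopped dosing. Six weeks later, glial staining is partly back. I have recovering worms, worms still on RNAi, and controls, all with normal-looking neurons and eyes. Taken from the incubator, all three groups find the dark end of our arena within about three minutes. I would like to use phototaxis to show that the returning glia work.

Your still-depleted worms pass too, so this assay cannot yet demonstrate recovery. Rested planarians can hide a deficit that appears after sustained stimulation.

1. Film all groups for five minutes from the arena's center, excluding stray light.
2. Shake them orbitally for a full 20 minutes at 50 to 100 rpm, 25 to 30 centimeters beneath an LED lamp. Match dishes and water volumes, prevent warming, and use settings that spare controls tolerate.
3. Film again immediately, with equal transfer times and no dark acclimation.
4. Score position each minute, counting darker as higher and including worms that never arrive.
5. For each RNAi group, calculate (after − before) − (control after − control before), accounting for batches and repeated measurements.

The method has limited support, so first check that the still-depleted group gives a clearly negative value. Recovery is supported if the recovering group lies reliably nearer zero in a direct comparison. Stain afterward, and remember that other tissues may also have recovered from the RNAi.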